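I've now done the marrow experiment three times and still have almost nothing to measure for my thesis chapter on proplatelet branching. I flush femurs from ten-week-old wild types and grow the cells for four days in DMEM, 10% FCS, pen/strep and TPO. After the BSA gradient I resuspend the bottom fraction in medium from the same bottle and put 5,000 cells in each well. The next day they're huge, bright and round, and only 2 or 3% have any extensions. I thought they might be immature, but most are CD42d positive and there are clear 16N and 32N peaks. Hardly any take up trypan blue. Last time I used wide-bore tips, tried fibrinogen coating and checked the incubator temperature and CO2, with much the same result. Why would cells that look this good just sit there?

My best bet is that the serum is holding them back. Adult marrow megakaryocytes can mature well in 10% FCS yet make very few proplatelets, and you return yours to it just when they should extend. Proplatelets form almost exclusively in G1, and withdrawing serum appears to hold mature cells there. Thrombin activity from the serum may also contribute. Your checks already make immaturity, cell death and incubator settings unlikely.

Next time, split one preparation between your current method and these three conditions, keeping TPO at about 50 ng/mL:

1. Add recombinant hirudin at 100 U/mL from day 0 and again after the gradient. This is an established approach for mouse marrow, which usually needs it to extend in serum. Heparin is cheaper, but needs titrating.
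2. Grow in serum with hirudin, then wash the gradient fraction gently (about 100 to 200 g for five minutes) and plate immediately in warm serum-free DMEM, where hirudin is optional. This can raise the 24-hour yield, though not in every lab, so confirm it in three preparations. Check viability and absolute counts, since losing round cells inflates the percentage.
3. Use a different FCS lot throughout, ideally one that supports proplatelets in someone else's hands, as lots differ considerably.

Score at about 6, 24 and 48 hours (stopping at 24 for starved cells) so you don't miss a later peak, counting at least 200 large cells per condition across triplicate wells. Keep the plates warm and move them gently. If you're using 96-well plates, drop to 1,000 to 2,000 cells per well so that you can assign branches to individual cells. Photograph them live, because washing and fixation can tear off the extensions.

If all the conditions stay low, lineage-deplete the marrow before culturing with hirudin, which removes most mature myeloid cells.

For the chapter, marrow explants are a good fallback. Flush out an intact marrow plug, cut it into roughly 0.5 mm slices and keep them at 37°C in a chamber with Tyrode's buffer and 5% mouse serum. Megakaryocytes emerge at the edges and extend proplatelets over about six hours, so you can film branching the same day. Stick to one method for your comparisons, since conditions affect branching itself. Starvation gives more numerous, smaller tips, so if you adopt it, keep a condition with serum and hirudin alongside.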